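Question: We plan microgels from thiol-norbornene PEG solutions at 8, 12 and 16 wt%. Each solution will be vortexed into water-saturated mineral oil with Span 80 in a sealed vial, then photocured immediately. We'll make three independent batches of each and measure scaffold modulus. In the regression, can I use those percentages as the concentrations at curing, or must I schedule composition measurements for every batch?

Best answer: People will warn about evaporation under the lamp, but your sealed vials take care of that. The more interesting issue is that you assign droplets a composition and then solidify them just after vigorous mixing. If the inner and outer liquids can mingle, what gets captured may drift toward their combined average. This is probably why microgels vortexed in aqueous dextran and cured at once follow overall PEG rather than their tie-line endpoint.

That requires phases able to trade solvent or polymer. PEG is essentially insoluble in mineral oil, and your oil already holds all the water it can dissolve. Vortexing breaks the precursor into smaller portions without diluting it.

Use 8, 12 and 16 wt% as the concentrations at curing, with no added composition runs. Regress modulus on them, treating each independent batch as one replicate.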